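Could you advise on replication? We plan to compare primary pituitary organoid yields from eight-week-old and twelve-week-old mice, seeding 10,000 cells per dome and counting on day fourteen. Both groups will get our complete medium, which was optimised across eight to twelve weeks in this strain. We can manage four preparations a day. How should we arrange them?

Two ages in one medium made me pause, because a common setting penalises any group that it wasn't tuned for. In simulations, for instance, a charge adjustment that describes magnesium acceptably can make calcium's binding look too weak.

That bias needs a group outside the setting's working range. Week-old pups would be one: adult medium suppresses their organoid formation, so you would also grow both ages with only RSPO1, EGF, p38 inhibitor and cholera toxin added to the base. But your mice are all adults, within the very range for which your recipe was optimised.

Use complete medium throughout. Start with two independent preparations per age on each of two days, alternating the dissection order. Feed and count at matching intervals, average the domes within each preparation, and compare the four values per age with day as a blocking factor.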